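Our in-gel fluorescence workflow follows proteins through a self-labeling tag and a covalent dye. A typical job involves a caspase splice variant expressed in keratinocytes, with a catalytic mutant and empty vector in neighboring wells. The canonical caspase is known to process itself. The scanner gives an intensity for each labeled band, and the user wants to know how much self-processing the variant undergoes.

1. Judge self-processing from the difference between wild type and mutant, without assuming that the mutant stays whole. Its cleavage sites remain available to other enzymes, including endogenous caspases, so counting every fragment as self-made can greatly overstate autolysis.
2. Check whether your expectation comes from this isoform in this cell type. Muscle calpain-3 is largely preserved by inactivation, whereas its hMp84 variant in melanoma cells appears similarly processed either way, despite the wild type being far more damaging.
3. Harvest all constructs at matched times, keeping detached cells as separate samples, because active protein may leave with them.
4. Divide each lane's fragment fluorescence by its fragment plus full-length fluorescence. A fall to zero in the mutant means cleavage depends on the construct's activity. No change suggests other proteases, and an intermediate value suggests both.
5. Lyse a duplicate labeled well directly in denaturing buffer, since cleavage can occur in the tube.
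6. Measure substrate cleavage against the vector control, because a fragmented mutant may be completely inactive.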